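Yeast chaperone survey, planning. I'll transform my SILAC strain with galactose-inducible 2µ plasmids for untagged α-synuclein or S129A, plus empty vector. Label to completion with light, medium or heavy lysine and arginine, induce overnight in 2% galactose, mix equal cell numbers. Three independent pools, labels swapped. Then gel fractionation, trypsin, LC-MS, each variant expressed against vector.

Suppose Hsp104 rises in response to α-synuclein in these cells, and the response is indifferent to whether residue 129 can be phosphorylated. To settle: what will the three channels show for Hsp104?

If this survey gave a wrong Hsp104 answer despite complete labelling and agreeing label swaps, I would look first at the overnight induction. Hsp104 rises as yeast run short of nutrients, and α-synuclein from a 2µ plasmid slows growth. The vector culture could therefore approach saturation first and raise its own Hsp104, hiding the real response. That effect would follow the plasmid through every swap, and mixing equal cell numbers would not correct it. However, it requires the control to leave exponential growth. At roughly three hours per doubling, sixteen hours gives about a fortyfold increase, so a starting OD near 0.02 keeps it comfortably in range. This depends on your inoculum and is easily checked at harvest.

Another step the swaps cannot see is selection for cells with fewer plasmid copies, since these suffer less toxicity. To erase the response, weak expressers would have to dominate the culture. With expression off during labelling, plasmid selection maintained and only a few generations of induction, some dampening is much more likely than disappearance. The α-synuclein peptides shared by both variants will show whether their expression was comparable.

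Conversion of labelled arginine to proline could also drain signal from the medium and heavy peaks. It affects only proline-containing peptides, however, and follows the label, so your swaps would expose it. Hsp104 is large enough to supply plenty of proline-free peptides.

I therefore expect Hsp104 to be higher in both α-synuclein channels than in the vector channel, by about the same amount. With vector light, wild type medium and S129A heavy, M/L and H/L will both exceed one, while H/M will be close to one. The elevation will follow the constructs when labels are swapped. Its size cannot be predicted from your premise. Keep label in the galactose medium and harvest all three cultures while they are still growing.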